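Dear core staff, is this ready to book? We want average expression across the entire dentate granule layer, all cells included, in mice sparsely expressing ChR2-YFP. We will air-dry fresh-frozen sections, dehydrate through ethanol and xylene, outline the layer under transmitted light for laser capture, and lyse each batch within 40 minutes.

RNA decay is the usual concern, but 40 minutes is within the normal hour. I did notice that you bypass an existing label after harsh processing, which can waste information because attached labels often survive. Protein researchers likewise discard stained sections whose biotin tags remain usable for purification.

Your YFP should indeed persist. Unlike soluble reporters, which need careful frozen handling just to mark somata, multipass transmembrane fusions show somata and dendrites after drying and solvents. Overlooking that would matter if you were choosing neurons by shape.

However, you want every cell in a layer visible without fluorescence, so you would cut the same boundary whether or not anything glowed. Book the session, and collect the whole layer under transmitted light as planned.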